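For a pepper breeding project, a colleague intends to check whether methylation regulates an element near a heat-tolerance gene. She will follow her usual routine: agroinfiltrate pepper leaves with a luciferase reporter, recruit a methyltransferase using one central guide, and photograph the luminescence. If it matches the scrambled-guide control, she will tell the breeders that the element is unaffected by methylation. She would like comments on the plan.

Matching images would not support that message. In agroinfiltrated Nicotiana benthamiana, a reporter can show no noticeable gain with a methyltransferase and still dim markedly under targeted demethylation. The contrast is known for a single methylation-activated Arabidopsis element, so she should treat the reporter's starting methylation in pepper as unknown.

The main revision is a parallel dCas9-TET1cd treatment. Each construct should carry UBQ1-driven dCas9-TET1cd, one guide, and the element ahead of a 35S minimal promoter and luciferase. Her single guide is also a weakness, because guide choice can determine whether a response shows. She should add one at each end and test all three separately.

Catalytically dead TET1cd and dCas9 alone will distinguish enzyme action from binding, while a scrambled guide and a methylation-independent element such as LAP1 will reveal general effects. After luciferin spraying, dimming specific to active, targeted TET1cd would indicate that methylation supports the element.

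She should add these constructs to the same infiltration and write to the breeders once both directions have been imaged.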